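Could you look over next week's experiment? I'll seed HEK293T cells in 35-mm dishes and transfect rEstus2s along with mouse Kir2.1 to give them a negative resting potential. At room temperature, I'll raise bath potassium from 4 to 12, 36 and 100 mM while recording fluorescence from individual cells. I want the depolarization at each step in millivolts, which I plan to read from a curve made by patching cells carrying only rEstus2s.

Your imaging cells will carry Kir2.1, but your calibration cells will not. Overexpressing this channel makes ASAP-type sensors respond less and shifts their midpoints positive, so that curve would give you the wrong millivolts. For rEstus2s, expect to lose roughly 15–30% of the response. The loss differs widely among cells, so one scaling factor won't repair it.

Introduce A79W into the sensor's S1 helix. With mouse Kir2.1 in HEK293T cells, this virtually eliminates the interference. The kinetics become slightly slower, which should hardly matter for bath exchanges. The channel may pack against S1, though binding is unproven and an indirect effect is possible.

Transfect 0.5 µg of rEstus2s-A79W and 0.5 µg of channel DNA per dish. Stay with those amounts, since protection at other doses isn't established. Then make your calibration with the mutant itself, imaging while you clamp from −120 to +80 mV with the optical settings you will use next week. Run the potassium series with rEstus2s-A79W and read each step from that new curve.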